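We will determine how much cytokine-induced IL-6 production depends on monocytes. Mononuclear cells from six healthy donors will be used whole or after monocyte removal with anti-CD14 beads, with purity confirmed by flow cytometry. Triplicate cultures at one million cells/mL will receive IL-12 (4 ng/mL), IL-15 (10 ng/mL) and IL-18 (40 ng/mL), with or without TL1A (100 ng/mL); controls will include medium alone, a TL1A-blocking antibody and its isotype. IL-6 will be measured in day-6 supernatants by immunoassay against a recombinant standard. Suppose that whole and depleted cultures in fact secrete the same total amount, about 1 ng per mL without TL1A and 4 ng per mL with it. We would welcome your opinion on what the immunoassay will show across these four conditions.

An IL-6 molecule secreted into one of these wells enters a large volume of medium, where it may wait for hours or days before collection. During that time it can remain free, bind a soluble receptor, or be captured by a cell and degraded. Monocytes carry the IL-6 receptor, so their presence could lower the amount left to measure.

The question is how often capture happens. A concentration of 1 ng/mL is roughly 45 pM, or nearly 30 billion molecules per mL. As a rough estimate, whole cultures contain 150,000 monocytes per mL, each with around a thousand receptors. With nanomolar initial binding, only about 5% are occupied. If each occupied receptor removes one molecule an hour for six days, about a billion molecules disappear, or around 4% of the total. Higher-affinity binding through gp130 could raise this somewhat, but IL-6 accumulates gradually and activated monocytes tend to shed or downregulate the receptor. Halving the reading would require about ten times this uptake. Receptor-bearing T cells are also present in both preparations, so some consumption is shared.

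The typical molecule therefore stays in solution. IL-6 is reasonably stable in culture medium and through prompt clarification and a single freeze. Some will meet shed receptor, but at the likely concentrations most remains free, and many sandwich assays detect the complex anyway. It should reach the plate in a recognisable state from either culture.

The immunoassay should show about 1 ng/mL without TL1A and about 4 ng/mL with it, in both whole and monocyte-depleted cultures. Any deficit in whole cultures is likely to be small and comparable to assay variation. The fourfold increase will be preserved, correctly indicating that this IL-6 production does not require monocytes.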